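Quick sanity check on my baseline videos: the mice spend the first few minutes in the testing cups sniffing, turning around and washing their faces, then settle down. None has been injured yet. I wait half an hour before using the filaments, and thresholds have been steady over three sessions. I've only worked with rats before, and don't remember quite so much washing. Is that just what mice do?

Yes, that's just what mice do. Sniffing, turning and face washing are their usual response to being handled and put somewhere new, and they tend to be busier and slower to settle than rats. Yours calm down and give steady thresholds over three sessions, so I'd keep the half-hour wait and carry on.

Normal washing comes in bouts, with both forepaws sweeping over the nose, face and ears, often continuing down the body. Pain-related behavior looks more like repeated, isolated wiping or rubbing of one area, often with one paw, or persistent squinting with the ears pulled back. Even a long wash in an otherwise relaxed mouse is no concern, provided the fur, skin and eyes look healthy.

The main practical point is to keep grooming out of your filament scores, since a face wipe also counts as a response in most protocols. Apply the filament when the mouse is still and awake with its forepaws down, and count only a withdrawal, head shake or swipe that immediately follows contact. If it starts washing as you approach, let it finish, wait about 30 seconds and try again. Mice can also doze off in the cups, which makes thresholds read high, so check that they're alert first. Coming in slowly from above or slightly to the side helps you avoid brushing the whiskers.

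For the injury phase, keep the same tester, room, lighting and time of day, and give each mouse its own cup so that it isn't investigating another animal's scent. The mean of the last two or three sessions makes a good baseline, and you can use it to balance the injured and sham groups.

Hang on to those videos, too. If you later want to score spontaneous grooming or grimacing, a fixed window after settling, such as the last ten minutes before the filaments, will give you a pre-injury comparison for every mouse without any extra testing.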